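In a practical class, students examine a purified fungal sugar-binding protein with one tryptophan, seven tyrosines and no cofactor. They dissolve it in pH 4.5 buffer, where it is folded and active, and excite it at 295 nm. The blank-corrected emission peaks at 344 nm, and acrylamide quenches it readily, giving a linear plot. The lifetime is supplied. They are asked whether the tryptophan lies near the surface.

**Question 1. When can emission near 344 nm give a false impression of tryptophan exposure?**

It can do so when tyrosines are ionized, because tyrosinate absorbs at 295 nm and emits at 340-345 nm. Some protein tyrosines have pKa values of 7-8, so work near pH 8 calls for checking a tryptophan-free variant before interpreting the band.

**Question 2. Does that concern apply to this sample?**

It does not, because the buffer is at pH 4.5. The ionized fraction is 1/(1 + 10^(pKa − pH)), which is about 0.3% even for a pKa of 7. The tyrosines are effectively neutral and are barely excited, so they give no reason to make a variant.

**Question 3. How should the class interpret the data?**

They should use the standard analysis. After correcting for dilution and acrylamide absorbance, they fit F₀/F = 1 + K[Q], where F₀/F is unquenched over quenched intensity and [Q] is acrylamide concentration. Dividing K by the lifetime gives the quenching rate constant. Ready quenching and a 344 nm peak together support a substantially exposed tryptophan.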